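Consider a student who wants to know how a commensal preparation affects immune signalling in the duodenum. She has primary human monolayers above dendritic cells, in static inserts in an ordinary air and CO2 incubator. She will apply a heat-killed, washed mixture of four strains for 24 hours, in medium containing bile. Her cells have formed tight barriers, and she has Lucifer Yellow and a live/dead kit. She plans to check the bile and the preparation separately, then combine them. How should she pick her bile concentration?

She should do just what she plans. It is worth recalling when separate checks would mislead her. With live commensals in a static, deoxygenated apical chamber, bile alone can kill the hypoxic epithelium, and bacteria alone can overgrow it, while the two together leave it healthy. There you must choose the dose in the full co-culture and allow the single additions to fail.

Now look at her wells. The bacteria are dead, so there is no growth for bile to restrain, and the cells are sitting in air. She has no reason to expect that two damaging treatments will make a harmless pair.

First, she prepares 0, 2, 4 and 8 mM conjugated bile salts, with one part phosphatidylcholine to four parts bile salt. She exposes replicate inserts for the full 24 hours, with dendritic cells in place. Alongside them, she tests the killed preparation at its intended amount.

Second, she stains for live and dead cells, because a dead layer can still look continuous under the microscope. She also adds Lucifer Yellow above and samples below. Permeability is basal volume times basal concentration, divided by the product of area, time and apical concentration.

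Third, she compares each treatment with untreated inserts, using the variation between replicates to set her margins. A bile dose that causes death or leakage is rejected. If the preparation does so, she uses less of it.

Fourth, she takes the tolerated bile dose closest to the fasted level of about 4 mM. In air, that will quite likely be 4 mM itself.

Finally, she confirms that the chosen pair is tolerated together, since two mild stresses can add up. Then she runs her cytokine experiment, keeping a bile-only group as the vehicle control.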